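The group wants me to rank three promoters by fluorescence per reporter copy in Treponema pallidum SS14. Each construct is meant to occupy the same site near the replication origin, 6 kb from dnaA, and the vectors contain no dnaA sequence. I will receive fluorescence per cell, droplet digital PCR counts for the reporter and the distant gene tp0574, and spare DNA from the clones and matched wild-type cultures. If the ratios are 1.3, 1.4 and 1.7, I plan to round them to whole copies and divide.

Rounding would assign the third clone two copies and halve its promoter's score. Yet all three ratios fit one copy, because in SS14 this measurement runs about one-third to two-thirds high for loci near the origin when tp0574 is the reference. I need better denominators before I rank anything.

I will rerun the spare DNA against neighboring dnaA, which removes most of that excess. After a digest that separates tandem reporters without cutting the targets, I will calculate λ = −ln(negative droplets/total droplets) and take λ_reporter/λ_dnaA at equal input. The native insertion site, measured against dnaA in the replicate wild-type samples, will show me the range for one copy.

A true single copy can still land about a fifth either side of 1, so dividing fluorescence by the raw ratios would add noise. I will investigate any clone that stays above the wild-type range, and check all three for backbone and by sequencing across the locus. Then I will divide by the confirmed whole number of copies and rank the promoters.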